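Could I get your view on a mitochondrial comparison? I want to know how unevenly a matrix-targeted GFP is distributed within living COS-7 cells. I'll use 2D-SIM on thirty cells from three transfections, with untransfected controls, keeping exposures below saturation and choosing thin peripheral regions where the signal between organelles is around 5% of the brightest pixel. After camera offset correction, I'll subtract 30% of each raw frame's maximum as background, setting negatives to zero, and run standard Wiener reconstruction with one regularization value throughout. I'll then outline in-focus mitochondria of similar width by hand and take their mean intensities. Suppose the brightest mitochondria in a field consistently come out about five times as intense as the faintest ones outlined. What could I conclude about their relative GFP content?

Raw intensity reflects GFP concentration and the depth of matrix sampled, plus background. Choosing in-focus mitochondria of similar width in thin regions makes geometry an unlikely source of a fivefold difference.

The processed intensity, however, reflects only the signal above 30% of the frame maximum. True background is about 5%, so the subtraction removes real fluorescence, taking proportionally much more from dim mitochondria. As a rough illustration, a bright mitochondrion at 100 becomes 70, and one at 44 becomes 14. That reads as fivefold, although the properly corrected ratio is 95/39, or about 2.4. Because means lie below the brightest pixel, the inflation can be worse: 60 and 36 also give fivefold, from a true ratio of 1.8.

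Zeroing negatives also clips the illumination fringes, which Wiener reconstruction cannot undo, even with fixed regularization. Modest differences would therefore look large in every transfection, and untransfected controls would reveal nothing amiss.

The result would support some unevenness and probably the brightness ranking, but not a fivefold difference in GFP content. The real difference is likely much smaller, perhaps roughly twofold. To measure it, reprocess the raw frames with only camera offset removed, average the phases and orientations, and subtract measured local background from each mitochondrial mean.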